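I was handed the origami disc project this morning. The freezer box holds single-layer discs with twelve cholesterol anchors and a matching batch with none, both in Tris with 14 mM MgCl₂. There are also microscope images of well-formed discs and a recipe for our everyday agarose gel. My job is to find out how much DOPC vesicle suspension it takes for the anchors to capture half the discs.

I should keep magnesium out of the discs, vesicles, agarose and tank alike. It can fasten DNA to DOPC, making my anchors look better than they are. Just salting the tubes would leave them exposed to tank magnesium once the sodium diffuses from the wells.

I'll exchange the discs into HEPES containing 500 mM NaCl to hold their shape, hydrate the lipid in it too, and run an ice-cooled gel in 0.5× TAE alone. Reports conflict, and pure DOPC needs checking, so I'll reimage the discs and require an unshifted anchorless batch at top lipid.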